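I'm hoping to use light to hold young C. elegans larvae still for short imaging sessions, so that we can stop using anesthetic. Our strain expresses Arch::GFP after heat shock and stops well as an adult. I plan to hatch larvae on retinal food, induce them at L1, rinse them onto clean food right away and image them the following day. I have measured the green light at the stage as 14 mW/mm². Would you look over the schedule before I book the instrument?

Postpone the rinse, because your larvae need retinal while they contain Arch. In older worms, the protein becomes fully effective roughly 12 hours after induction, yet the free cofactor seems to be inadequate about 6 hours after withdrawal. Rinsing immediately would probably leave you with glowing larvae that never hold still.

1. After heat shock, return the larvae to bacteria containing 500 µM all-trans-retinal and keep them dark at 20°C.
2. Rinse at 24 hours, then image. Retinal already bound to Arch should sustain responses for a day or so on clean food.
3. If they must spend the first day without retinal, supply it at 24 hours and allow at least 3 hours for loading. Halving that wait may leave about half of them moving.
4. Pilot your schedule alongside larvae fed retinal throughout and larvae never given it. Score stopping at several light intensities, since GFP brightness cannot identify working Arch.

These estimates come from sparse evidence in animals induced at late L4, so let the L1 pilot set your final booking time.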